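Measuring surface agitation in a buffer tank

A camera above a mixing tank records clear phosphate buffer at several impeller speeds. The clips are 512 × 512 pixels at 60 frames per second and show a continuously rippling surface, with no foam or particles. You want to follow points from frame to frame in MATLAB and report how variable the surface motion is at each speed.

Likely fault: Kanade-Lucas-Tomasi (KLT) tracks can leap across this kind of surface, even with the default 31 × 31 window and three pyramid levels. The leaps inflate velocity variance and kurtosis and weaken temporal correlations.

Probable cause: Ripples resemble one another and keep changing shape, so a small patch can match the wrong one. Coarse pyramid levels put distant wrong matches within reach. Shrinking the window to follow the deformation leaves even less pattern to identify.

Remedy:

1. Make the window about four times wider, so that it pools many ripples, and use one level to keep the search nearby. This is the main correction, and it will run more slowly.
2. Allow 8 pixels of forward-backward error. The 0.25-pixel limit used for solids can discard most tracks.

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

3. Detect minimum-eigenvalue features in the middle of each interval and track 32 frames each way. Repeat from many frames to gather enough complete tracks.
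4. Calculate v(t) = x(t+1) − x(t) and subtract the mean over all trajectories in the clip. Removing each track's own mean introduces artificial anticorrelation at long lags.

Verification: These values rest on qualitative tuning with a few water movies, so try windows of 31, 65 and 129 pixels on a short buffer clip. Overlay the tracks, look for isolated velocity spikes and note the fraction surviving. Go smaller only if leaps remain equally rare, and add a level only if real motion outruns the tracker.

Remaining limits: Large windows smooth out fine motion, and overlapping ones are not independent. Keeping only successful tracks tends to lower variance and kurtosis. Report the result as image motion, since the buffer itself may move differently.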